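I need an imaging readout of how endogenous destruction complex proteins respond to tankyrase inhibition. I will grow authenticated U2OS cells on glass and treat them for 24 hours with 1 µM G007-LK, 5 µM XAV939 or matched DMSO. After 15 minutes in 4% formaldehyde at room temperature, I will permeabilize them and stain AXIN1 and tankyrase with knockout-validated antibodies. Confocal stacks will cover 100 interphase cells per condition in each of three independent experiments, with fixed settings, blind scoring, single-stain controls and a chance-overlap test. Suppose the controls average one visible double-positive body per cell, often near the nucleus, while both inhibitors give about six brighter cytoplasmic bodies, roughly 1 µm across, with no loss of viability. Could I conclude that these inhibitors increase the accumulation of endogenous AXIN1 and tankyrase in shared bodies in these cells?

Two bright signals in one spot could come from antibody cross-reactivity, bleed-through or coincidence. Knockout validation addresses the first, and single stains address the second. Coincidence becomes more likely as staining increases, but I have a chance-overlap test, and bodies about 1 µm across are large enough for confocal stacks to place both proteins in the same structure.

Could fixation have made the bodies? Formaldehyde takes time to immobilize proteins, so it can alter the appearance of assemblies whose components exchange quickly. That would worry me if my claim rested on faint specks or a subtle size difference. Here, identically fixed cells go from about one body to six large, brighter ones containing both proteins. AXIN1 and tankyrase also bind each other and can each polymerize, while inhibiting tankyrase reduces the modification that marks both for degradation. Fixation might shift the exact counts, but real accumulation explains this pattern much more readily. Checking with live fluorescent fusions would take considerable work and introduce tags that can themselves alter assembly.

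The single body near the nucleus in controls could be the centrosome, where both proteins can reside, but its identity does not affect the increase. Scoring interphase cells excludes mitotic spindle poles, and ordinary centrosome duplication could not produce six bodies. Some bodies may already exist below detection in controls and become visible as they gain protein. That is still accumulation, and my claim does not require them to be newly formed.

An unrelated drug effect is also unlikely. XAV939 can inhibit other PARP enzymes at 5 µM, but the chemically distinct, more selective G007-LK gives the same result. Preserved viability argues against clumping in dying cells, while fixed settings, blind scoring and three independent experiments limit observer bias and preparation accidents.

Given those results, I would conclude with good confidence that both inhibitors increase the accumulation of endogenous AXIN1 and tankyrase in shared bodies in these U2OS cells. Whether the bodies actively degrade β-catenin is a separate question, and I would use the readout as designed.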